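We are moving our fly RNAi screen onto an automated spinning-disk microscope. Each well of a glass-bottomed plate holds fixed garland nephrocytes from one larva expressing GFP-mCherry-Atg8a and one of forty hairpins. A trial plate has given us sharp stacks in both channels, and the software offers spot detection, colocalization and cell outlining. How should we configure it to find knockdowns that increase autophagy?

Set the software to outline whole cells and report mean GFP, then flag the dim wells as candidates for increased autophagy. Garland cells apparently digest this reporter so fast that large autophagosomes are not seen, and their mCherry is erratic. That applies on any microscope. A spot detector could favor blocked cells, where reporter piles up.

Put neutral, Tor and Atg5 hairpins on every plate, matching driver, rearing temperature and UAS transgene number. Choose one exposure that keeps faint cells above background without saturating bright ones. Measure a consistent plane, subtract background, and average cells chosen by a fixed rule. Divide each larva's value by the mean of that plate's neutral larvae. Begin with five to ten larvae per hairpin, and make sure the outlining does not miss faint cells.

Experience with this readout varies between labs, so verify on a pilot plate that Tor RNAi falls below one and Atg5 RNAi rises above it. Follow up leading hits by electron microscopy, since cell size and protein synthesis also affect brightness.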